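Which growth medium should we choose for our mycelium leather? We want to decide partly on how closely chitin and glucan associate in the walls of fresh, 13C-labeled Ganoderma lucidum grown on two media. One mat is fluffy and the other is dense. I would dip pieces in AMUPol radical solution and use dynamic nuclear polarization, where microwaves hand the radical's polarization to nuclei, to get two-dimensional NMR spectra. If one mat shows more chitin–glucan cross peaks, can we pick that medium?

First establish that both mats are enhanced, because poorly enhanced cross peaks can vanish into noise. In previously frozen, dialyzed Aspergillus fumigatus mycelium, simple mixing with radical brings no gain, while grinding in the solution brings roughly thirtyfold. That result doesn't settle what fresh Ganoderma needs, but if either mat behaves similarly, you could mistake a preparation failure for a difference in structure.

1. Prepare fresh 10 mM AMUPol in d8-glycerol/D2O/H2O (60:30:10 by volume). As a starting point, mix 50 µL with 5 mg of each mat.

2. Put 3 mg of well-hydrated material in a 3.2 mm sapphire rotor, and spin at the magic angle at 8 kHz and about 105 K.

3. Take one-dimensional carbon cross-polarization spectra with microwaves on and off, leaving everything else alone. Divide the on intensity by the off intensity at 99–105 ppm, where wall sugars are free of glycerol overlap. This is the decisive number, and a value near one means no gain.

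4. If both mats are well enhanced, skip grinding, which could damage them. Otherwise, grind matched portions in the radical solution for 10–15 minutes and remeasure. Adopt grinding if it gives enough signal for your cross peaks. You needn't reach thirty.

5. If the gain remains low, test the radical stock and microwaves on a standard and fix any fault. If the standard performs well, use electron paramagnetic resonance to see whether the radical survives in your sample. If it does, try more grinding first. If it is disappearing, try washing a new portion and grinding it cold.

6. Since your choice rests on native structure, compare conventional spectra before and after any grinding, looking for shifted or broadened peaks.

Then run both mats with the mildest preparation that enhances both adequately. Normalize the cross peaks to each mat's own wall signals, and use that comparison to choose your medium.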